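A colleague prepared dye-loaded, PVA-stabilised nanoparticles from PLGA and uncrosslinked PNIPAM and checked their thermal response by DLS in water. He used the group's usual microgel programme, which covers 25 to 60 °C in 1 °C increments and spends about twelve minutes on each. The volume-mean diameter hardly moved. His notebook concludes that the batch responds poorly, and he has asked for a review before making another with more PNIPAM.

The batch needs a fast jump before it can be called unresponsive. Crosslinked microgels generally settle to an equilibrium size, but these blends reach a size that depends on heating rate. His programme ran below 0.1 °C/min, slow enough to hide most of even a twofold decrease in diameter. Extending the holds is unlikely to reveal it.

He should take five readings at 25 °C, heat uninterrupted to 60 °C at roughly 10 °C/min or more, wait about 30 seconds and take another five. Three to five cycles at fixed concentration will show whether the cold distribution recovers. The result is 100 × (1 − hot diameter/cold diameter), reported with the achieved rate, weighting, medium and time since heating.

A separate run, stepping by 1 °C from 30 to 36 °C and then to 38, 40 and 60 °C, can locate the transition. Any later PBS samples need prompt readings because aggregation may continue for hours. If the jump also shows little change, as can happen with little PVA, reformulating is reasonable.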